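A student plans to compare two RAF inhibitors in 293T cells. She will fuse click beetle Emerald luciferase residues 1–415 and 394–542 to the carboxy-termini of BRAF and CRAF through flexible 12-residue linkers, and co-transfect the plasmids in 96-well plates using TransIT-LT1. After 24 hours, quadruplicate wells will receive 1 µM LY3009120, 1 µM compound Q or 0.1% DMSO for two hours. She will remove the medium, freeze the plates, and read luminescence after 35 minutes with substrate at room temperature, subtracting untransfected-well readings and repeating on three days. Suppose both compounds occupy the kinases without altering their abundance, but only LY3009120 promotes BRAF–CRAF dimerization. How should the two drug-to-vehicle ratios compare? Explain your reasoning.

Light is produced when the two luciferase fragments come together and form an active enzyme. A drug that increases BRAF–CRAF dimerization holds more fragments close to each other, and the flexible linkers allow them to pair. Occupying the kinase site without promoting dimers should leave the signal near its basal level, given that protein abundance is unchanged.

The fragments might also associate by themselves, and subtracting untransfected wells would not remove that light. However, such association depends on fragment concentration, which is the same in drug and vehicle wells. It supplies a shared background and gives no reason for a drug-dependent rise. For illustration, if half the vehicle signal were background, a fivefold increase in dimers would appear as a threefold increase in light. Background would have to overwhelm the dimer signal to hide the effect, which is unlikely for fragments that complement poorly unless brought together.

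Freezing and the 35-minute incubation could allow some dimers to dissociate after the medium is removed. LY3009120 binds tightly, however, drug already in the cells stays in the well, and fragment pairing tends to stabilise complexes. This handling is more likely to affect the size of the increase than to erase it. Direct inhibition of luciferase by either compound is also possible, but it would have to be strong at the residual concentration left from a 1 µM treatment, and nothing given suggests that.

LY3009120 should therefore give a drug-to-vehicle ratio clearly above 1, plausibly severalfold as a rough estimate, while compound Q should give a ratio near 1. Compound Q wells should still emit light from basal dimers and background complementation. The difference between the ratios reflects induced BRAF–CRAF association, although the fold change in light need not equal the fold change in dimer number.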